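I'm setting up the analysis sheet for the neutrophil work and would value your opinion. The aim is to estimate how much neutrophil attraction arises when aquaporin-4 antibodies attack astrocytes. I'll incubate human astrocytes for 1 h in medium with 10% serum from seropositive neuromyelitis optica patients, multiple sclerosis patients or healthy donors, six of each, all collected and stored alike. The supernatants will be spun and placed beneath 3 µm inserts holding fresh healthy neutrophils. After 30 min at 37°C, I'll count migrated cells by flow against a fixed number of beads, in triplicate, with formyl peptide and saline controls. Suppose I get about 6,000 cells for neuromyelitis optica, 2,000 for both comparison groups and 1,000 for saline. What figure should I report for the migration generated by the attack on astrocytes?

A neutrophil on your insert senses only the gradient rising through the pores, regardless of where the attractant was made. During the preceding hour, antibody will have bound aquaporin-4 and, provided the serum retains active complement, triggered C5a release within minutes. Serum carboxypeptidase quickly trims this to C5a-desArg, which is weaker but still chemotactic and stays in the supernatant through the spin. Your fresh neutrophils then have 30 minutes to respond, short enough for a useful gradient to persist.

The real question is whether the patient serum brought that attraction with it. Serum does contain attractants, including complement fragments formed during clotting, but your comparison sera were handled alike. Together with the medium and resting astrocyte secretions, they add only 1,000 cells above saline. Neuromyelitis optica serum would have to provide about five times that activity on its own to explain your result. Circulating chemokines can be raised in this disease, but after tenfold dilution they would be roughly picomolar, generally too low for such a response. Existing complement fragments are a more credible contributor, though a modest elevation would explain only part of the excess. By comparison, 10% serum holds roughly 40 nM C5, so cleaving even a small fraction on the astrocytes would supply an active concentration. Fresh activation is therefore the likelier main source.

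I would report about 4,000 additional migrated cells per well in 30 minutes, calculated as 6,000 minus the 2,000 with comparison sera, or threefold the control level. Subtracting saline to get 5,000 would wrongly include the ordinary serum and astrocyte background. Label the figure as excess migration towards supernatants of astrocytes exposed to neuromyelitis optica serum. Incubating each serum without astrocytes would confirm the attribution and let you subtract any existing group difference, but I would expect most of the 4,000 to remain.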